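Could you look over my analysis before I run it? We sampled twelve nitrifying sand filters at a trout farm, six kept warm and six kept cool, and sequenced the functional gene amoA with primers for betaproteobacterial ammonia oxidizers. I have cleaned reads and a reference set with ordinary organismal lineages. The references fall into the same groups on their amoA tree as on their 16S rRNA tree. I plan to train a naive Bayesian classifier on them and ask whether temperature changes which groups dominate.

A hasty analysis would treat these lineages as unreliable just because amoA is a functional gene, and would then blame any unnamed OTUs on the labels.

Labels do cause trouble when a gene's history conflicts with taxonomy, as with nrfA. Similar sequences then carry unrelated names, bootstrap votes scatter, and many OTUs stop at Bacteria. Prefixing every rank with the gene clade lets those votes accumulate. Your references, however, form the same groups on both trees. Similar sequences already share names, so prefixes should add little.

Go ahead with your plan.

1. Cluster the reads into OTUs. OptiClust at 97% similarity is a reasonable start.
2. Classify the representatives against the unmodified lineages with mothur's classify.seqs.
3. Choose the bootstrap cutoff by checking errors on held-out references, and report the deepest supported taxon.
4. Compare warm and cool filters by PERMANOVA, treating each filter as one replicate, and plot the relative abundance of each group.

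If an abundant OTU remains unnamed, place it on the reference tree to see whether it lacks close relatives.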